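A tube of human zinc-finger protein can glow with its fluorescent tag, give the right band on a blot, and still yield no DNA-binding motif. Nobody knows why some preparations fail, but counting bright tubes overestimates the useful ones.

Likewise, after certain drugs, Leishmania parasites can keep out a death stain although their cultures mostly never regrow. The stain asks only for an intact membrane. In both cases, passing an easy test is taken as a promise of passing a hard one.

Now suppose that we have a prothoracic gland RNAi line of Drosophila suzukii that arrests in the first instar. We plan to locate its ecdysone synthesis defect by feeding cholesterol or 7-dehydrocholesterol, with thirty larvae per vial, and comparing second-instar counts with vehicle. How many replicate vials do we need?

Our easy test is one molt, and such tests also admit animals that cannot go further. The second instar is our glowing tube, and continued development our motif. In D. melanogaster, either sterol can take most larvae with a broadly weakened pathway through one molt, probably by feeding leftover enzyme. We should suspect the same here. More vials could just make us surer of a wrong diagnosis, poor cholesterol supply.

So pilot a different endpoint first. Add ecdysone, plus later intermediates if available, and score the furthest stage reached just before controls pupariate. Check that ecdysone gives plenty of third instars, then compare each precursor with it. Normal development on cholesterol suggests a supply defect, a sharp jump between compounds marks a limiting step, and a gradual rise suggests general weakness. Choose your replicate number from the variation between vials in those third-instar fractions.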